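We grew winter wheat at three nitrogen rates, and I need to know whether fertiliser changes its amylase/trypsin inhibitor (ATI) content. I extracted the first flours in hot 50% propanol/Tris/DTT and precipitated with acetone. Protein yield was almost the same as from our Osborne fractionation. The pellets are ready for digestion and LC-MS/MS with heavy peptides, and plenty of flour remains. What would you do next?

A quick result from those pellets would probably understate total ATI and give too small a share to 0.19, 0.53 and the amylase/subtilisin inhibitor WASI. Your excellent yield mostly reflects gluten and says little about these minor, salt-soluble proteins. Even the CM types are unlikely to benefit, and heavy peptides cannot correct for protein lost during preparation.

Return to the flour. Give each 50 mg portion two 30-minute extractions at room temperature, each in 0.5 mL of 50 mM ammonium bicarbonate at pH 7.8. Vacuum-dry the combined supernatants, take them up in 1:1 Tris buffer (pH 8.5) and 1-propanol, and add the heavy peptides. After reduction, alkylation and drying, digest with trypsin overnight. Report ATI per gram of flour and per total protein, since nitrogen changes protein content.

Laboratories do not all find the same advantage, so prepare replicate low- and high-nitrogen flours both ways and compare them inhibitor by inhibitor. Then use one extraction throughout. Do not rescale the pellet values, because the shortfall depends on ATI composition.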